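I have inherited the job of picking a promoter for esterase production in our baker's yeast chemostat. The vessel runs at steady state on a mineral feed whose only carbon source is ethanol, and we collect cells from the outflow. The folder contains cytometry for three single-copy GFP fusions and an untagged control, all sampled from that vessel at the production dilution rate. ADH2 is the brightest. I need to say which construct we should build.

My first thought is to take the brightest promoter, provided these readings apply to production.

ADH2 readings from ethanol cultures mislead when the real process is an unfed glucose batch in minimal medium. There the promoter starts only as the sugar disappears, and it may deliver very little afterwards. Our cells, however, grow continuously on fed ethanol. They pass through no glucose exhaustion during production, and the reporters were measured under the very conditions we will use. I can accept the ranking as it stands.

I will replace GFP with the esterase in the ADH2 cassette, keeping the locus and terminator, and build the runner-up as a backup. I will run each at our normal dilution rate, allow about five volume changes to reach steady state, and measure biomass and esterase activity in the outflow. That is the ordinary check that a real protein behaves like its reporter. A batch time course would add nothing to this decision, so my recommendation is ADH2.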